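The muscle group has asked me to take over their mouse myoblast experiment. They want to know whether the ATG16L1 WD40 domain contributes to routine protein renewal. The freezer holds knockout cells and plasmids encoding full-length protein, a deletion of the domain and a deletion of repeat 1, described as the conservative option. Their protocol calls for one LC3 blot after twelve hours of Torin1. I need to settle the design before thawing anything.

I will start by predicting what each protein can do. Repeat 1 belongs to a closed seven-part propeller, so its deletion is hardly conservative. I expect nearly no LC3 lipidation, and bafilomycin cannot preserve what was never produced. The remnant might even block FIP200 binding although that site lies elsewhere. Cutting off the entire domain should be less severe, but could still delay induction by hours and bring resting degradation down to knockout levels. Their single blot could pass that line as normal and miss the very thing they care about.

I will add K490A, which should impair single-membrane lipidation while preserving the Torin1 response. Then I will make stable lines with equal expression and carry the knockout alongside. Full-length rescue must behave like parental myoblasts, as overexpression can itself suppress autophagy.

For induction, I will take starvation and Torin1 samples at 0, 1, 3, 6 and 12 hours, extending Torin1 to 24. Flux at each point equals loading-normalized LC3-II with bafilomycin minus the corresponding value without it. I need the early samples to catch a delay and the late ones to see whether a weak line ever responds.

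Routine renewal gets its own assay. I will give azidohomoalanine for 18 hours, allow a two-hour chase to clear short-lived proteins, and measure what remains 12 hours afterward. More label means slower breakdown. The untreated lines must be compared with one another, because dividing each by its own control would cancel the basal defect.

Last, I will pull down ATG16L1 before and after induction and probe for FIP200, WIPI2 and ATG5. If ATG5 stays while either of the others drops, recruitment is the likely trouble. Should the repeat mutant fare worst, I will suspect interference before proposing a special job for repeat 1.

My predictions come from sparse HeLa evidence, and other researchers report little effect of losing the domain. These measurements will show whether myoblasts follow the pattern.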